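At certain borders of silenced chromatin in fly cells, the DNA-packaging protein H3.3 piles up. Such peaks usually signal rapid replacement, yet labelling new proteins shows slower replacement here than nearby, possibly because H3.3 lingers. The general difficulty is that abundance mixes how often something arrives with how long it stays.

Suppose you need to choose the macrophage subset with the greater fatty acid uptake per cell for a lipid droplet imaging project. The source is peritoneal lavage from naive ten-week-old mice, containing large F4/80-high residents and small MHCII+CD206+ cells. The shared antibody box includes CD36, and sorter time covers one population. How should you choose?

Choosing by receptor brightness would substitute a stock for a flow. Long stays inflate a stock and short ones shrink it, whatever the throughput. The membrane here is like the chromatin site, and CD36 like H3.3, though the error of concern is an underestimate. Receptor is probably held inside the small cells, so you would sort the weaker consumers.

Cold CD36 staining ranks these subsets backwards. The dimmer MHCII+CD206+ cells take up more, and MHCII-high cells gain surface CD36 within 20 minutes at 37 °C.

1. Provisionally choose the small subset, as its higher CPT1A, mitochondrial potential and Cd36/Pparg transcripts advise.
2. Give one million cells 5 µM BODIPY C16 in 200 µl RPMI with 0.5 mM BSA for 20 minutes at 37 °C.
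3. Wash twice in cold BSA-containing buffer, stain for viability, F4/80, MHCII and CD206, and acquire at once.
4. Book the sort for whichever subset has more BODIPY signal within each mouse.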